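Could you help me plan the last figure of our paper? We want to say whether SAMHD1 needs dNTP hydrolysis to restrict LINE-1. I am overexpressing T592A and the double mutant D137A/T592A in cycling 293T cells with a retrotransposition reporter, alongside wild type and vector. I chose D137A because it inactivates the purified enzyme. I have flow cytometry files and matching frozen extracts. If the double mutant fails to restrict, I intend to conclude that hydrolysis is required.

That conclusion requires your double mutant to lack hydrolysis in cells, and it may not. Overexpressed D137A can leave dNTPs between vector and wild-type levels, so restriction could vanish while depletion continues.

First, repeat the panel with the catalytic mutant D207N in the same T592A background, at matched expression. This is your null.

Next, measure dNTPs alongside the reporter. For each nucleotide, calculate R = (vector − mutant) / (vector − wild type), with uncertainty from independent transfections. Check that the null is near zero and T592A near one, then confirm the order with another assay. Your frozen extracts offer an early look, which is worthwhile because the evidence is slim and other labs report mixed outcomes.

Finally, plot depletion and restriction separately. If D137A/T592A still depletes but cannot restrict, you cannot attribute its failure to absent hydrolysis. Lower expression and knockout cells can help explore that residual activity. If the catalytic null also loses restriction, that supports a need for the active site, without proving that lower bulk dNTP levels are the mechanism.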